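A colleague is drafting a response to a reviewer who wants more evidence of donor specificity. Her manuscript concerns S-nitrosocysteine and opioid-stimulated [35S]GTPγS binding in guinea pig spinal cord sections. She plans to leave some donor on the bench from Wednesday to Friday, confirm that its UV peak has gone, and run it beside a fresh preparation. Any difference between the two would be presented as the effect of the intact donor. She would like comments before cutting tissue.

A figure made from those two conditions could credit the fresh donor with a difference created by the old one. In rat brain sections, S-nitrosocysteine left for two days in room light and air almost abolishes receptor-stimulated binding. Should guinea pig cord respond similarly, even a fresh donor with no effect would appear to boost opioid signaling. The UV scan would give no warning, since it establishes only that the donor has disappeared.

I recommend the following revision.

1. On Wednesday, set aside both the donor and a vehicle made by the same procedure without thiol. Store them together.
2. On Friday, treat adjacent sections with buffer, fresh donor, aged donor or aged vehicle. Use 1 mM fresh S-nitrosocysteine and matching volumes of the others for 60 minutes during GDP loading, shielded from light and without dithiothreitol.
3. Measure basal and opioid-stimulated binding under all four treatments. Subtract basal from stimulated binding, and compare both the basal level and the response with buffer.
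4. Reject the aged donor as a control if it inhibits. If the aged vehicle inhibits too, the mixture has activity of its own. Aged donor that matches buffer is acceptable for this assay.
5. Test reversal by adding 1 mM dithiothreitol during the 90-minute labeling at 20°C, with corresponding buffer sections. This reverses fresh-donor effects in rat brain and is the test to try in her tissue.
6. Repeat with fresh S-nitrosoglutathione and S-nitroso-N-acetylpenicillamine, alongside 0.5 mM nitroprusside and 0.25 mM 8-bromo-cGMP. In rat brain, the S-nitrosothiols share a pattern that the last two compounds do not produce.

If sections are scarce, she should omit the aged solutions altogether. Her reply should rest on fresh donor against buffer, and should claim specificity only if the effect reverses with thiol and is shared by the fresh S-nitrosothiols alone.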